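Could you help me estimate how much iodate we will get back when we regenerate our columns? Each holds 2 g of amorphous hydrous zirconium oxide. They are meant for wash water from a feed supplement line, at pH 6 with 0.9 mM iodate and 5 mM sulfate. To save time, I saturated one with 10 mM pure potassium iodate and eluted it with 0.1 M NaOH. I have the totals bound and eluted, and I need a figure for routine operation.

Run a fresh column on the wash water itself, because the loading conditions decide how much iodate resists elution. Strong pure iodate leaves roughly a tenth to a fifth behind. A feed like yours binds much less, but usually gives nearly all of it back. Your present percentage would therefore be pessimistic, and subtracting your residue per gram could wrongly predict almost no recovery.

1. Feed the wash water at pH 6 until the effluent settles at the inlet iodate concentration.
2. Calculate uptake as q = Σ(C₀ − C)ΔV/m, where C₀ and C are inlet and effluent concentrations, ΔV is fraction volume and m is sorbent mass. Keep negative terms, since sulfate can push bound iodate off.
3. Rinse briefly, elute with 0.1 M NaOH until release is negligible, and divide the amount eluted by qm.
4. Rinse, pass 0.1 M HCl until inlet and outlet pH agree, and repeat for several cycles. Report the first separately, as it may be lower.

Sulfate may occupy the sites that would otherwise trap iodate, but that explanation is unproven, so rely on your measured recovery.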